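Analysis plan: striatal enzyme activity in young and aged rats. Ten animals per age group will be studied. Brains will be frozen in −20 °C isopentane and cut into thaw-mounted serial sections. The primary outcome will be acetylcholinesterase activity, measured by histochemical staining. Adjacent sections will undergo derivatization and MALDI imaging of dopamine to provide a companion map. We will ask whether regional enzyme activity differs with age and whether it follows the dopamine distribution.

The primary outcome requires an enzyme that still works when the section reaches the staining bath. Freezing suspends enzyme activity and allows it to resume, which is what this assay needs.

Heating fresh brain to 95 °C is the default when MALDI is used to map intact neuropeptides, many of which otherwise yield only about a sixth to a half as much signal. That treatment permanently denatures most enzymes and would jeopardize our main measurement. No neuropeptide is measured here, and dopamine gives similar signal in rat brain under either preparation.

Striatal regions will be outlined blind to age, and each stained section will be registered to its neighboring ion image. Staining intensity and dopamine signal will be averaged within each region, with the animal as the unit of analysis. We will report age differences with confidence intervals, together with the association between the two measurements. Both ages will be represented in every processing batch. All twenty brains will be frozen unheated, at a uniform delay after death.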